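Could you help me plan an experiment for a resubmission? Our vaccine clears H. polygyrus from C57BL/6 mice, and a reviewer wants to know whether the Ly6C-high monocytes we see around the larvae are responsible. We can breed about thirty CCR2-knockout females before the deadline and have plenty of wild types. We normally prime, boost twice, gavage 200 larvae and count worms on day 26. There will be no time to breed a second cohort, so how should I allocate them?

The standard choice would be to split each genotype between vaccine and adjuvant and test the interaction on day 26. Its weakness is that the adjuvant-only knockouts may never get there. Larvae rupture back into the lumen about 7–9 days after gavage, and these mice can suffer fatal intestinal haemorrhage. Vaccinated knockouts can survive and expel their worms, so build your answer around them.

First, challenge three or four unvaccinated knockouts while the others are being immunised. The evidence for this mortality is narrow, and your colony may behave differently. Have humane endpoints approved, and assess weight, pallor, posture and faecal blood at least twice daily on days 6–10. Look for gut bleeding in any casualty. Monitor the main cohort the same way.

Second, if the pilot produces losses, schedule the adjuvant knockouts for days 5–6, alongside matched mice from the other three groups. Count larvae and confirm that knockout intestines contain fewer monocytes. Similar larval counts would not mean vaccine failure, because expulsion comes later. A lighter challenge for everyone might preserve all groups, but would need another pilot.

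Third, reserve about ten vaccinated knockouts for day 26. Your main estimate is their difference in burden from vaccinated wild types, with a confidence interval. Keep adjuvant wild types to prove the larvae were infective, and search the wall for live worms before calling any mouse clear.

Fourth, give protection as 1 − (vaccinated mean / adjuvant wild-type mean), naming that denominator. Put survival in the same figure, label any lost group unavailable, and warn that scattered survivors may give biased counts. Add the interaction only if all four groups finish nearly complete.

If both vaccinated groups approach zero, tell the reviewer that CCR2 is dispensable for clearance, while other macrophages remain untested. Describe any deaths as a separate finding whose mechanism is unresolved.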